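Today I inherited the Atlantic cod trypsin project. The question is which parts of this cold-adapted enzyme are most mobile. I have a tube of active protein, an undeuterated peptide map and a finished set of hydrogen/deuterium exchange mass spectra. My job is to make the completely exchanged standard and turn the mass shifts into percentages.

Those standard masses come from protein left for hours in deuterated guanidine. If some trypsin stays active, it could chop its unfolded neighbors, costing me peptides containing lysine or arginine. I will therefore saturate one aliquot with a tight-binding active-site inhibitor and check its activity before unfolding it. A second gets only solvent, since a covalent blocker could mask the catalytic peptide. The first supplies vulnerable peptides, and the second supplies the catalytic one if it lasts. The precedent is slim, so I will compare both against my map for rescued peptides.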